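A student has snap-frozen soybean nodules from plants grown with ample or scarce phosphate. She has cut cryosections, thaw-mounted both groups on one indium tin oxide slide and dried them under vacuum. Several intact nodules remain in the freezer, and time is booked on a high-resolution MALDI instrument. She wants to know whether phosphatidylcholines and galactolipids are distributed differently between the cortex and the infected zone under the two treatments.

The preparation follows from how a pixel acquires its signal. Roughly, signal = amount present × fraction retained × fraction available × ion yield.

For an N-glycan, retention means that its protein survives the washes, and availability means that an enzyme cuts it free. Either fraction may approach zero in unfixed plant cryosections, taking the whole product with it. Plant N-glycan imaging therefore defaults to formalin and paraffin, with slides dried directly after acidic retrieval to suit PNGase H+. That explanation is untested and results vary among labs, so such work needs its own pilot.

This student's targets are lipids. They need no enzymatic release, and her sections undergo no solvent washes, so neither loss applies. Paraffin processing would itself drive retention toward zero, because ethanol and xylene dissolve lipids.

She should therefore continue with her frozen sections. She can apply a lipid matrix such as DHB, acquire in positive mode and compare matching zones across replicate plants. On the first section, she should verify that the expected lipid masses follow the tissue outline.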